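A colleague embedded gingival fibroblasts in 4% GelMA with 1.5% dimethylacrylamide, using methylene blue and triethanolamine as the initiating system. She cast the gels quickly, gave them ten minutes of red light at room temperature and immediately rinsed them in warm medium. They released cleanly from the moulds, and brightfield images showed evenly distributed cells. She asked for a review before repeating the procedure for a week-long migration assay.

The temperatures need changing. Clean release shows that a network formed, yet most of the dimethylacrylamide could still have been free. Her rinse therefore warmed the cells amid a monomer that becomes much more damaging with heat, despite her speed. She should cure at 4 °C, wash once or twice for ten minutes in equally cold medium, and incubate only after a further medium change. Cooling before illumination makes certain GelMA gels stiffer, so she should time that interval identically across batches and measure stiffness before interpreting migration.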